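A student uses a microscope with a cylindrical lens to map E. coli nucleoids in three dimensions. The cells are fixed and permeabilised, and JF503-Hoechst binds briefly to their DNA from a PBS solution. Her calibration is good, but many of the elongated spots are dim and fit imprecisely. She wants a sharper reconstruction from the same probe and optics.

**What should she change?** She should use fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, finally adjusted to pH 8.0. Expect roughly double the photons, which also helps three-dimensional fitting.

**Binding already produces blinking, so isn't PBS safer?** No. Switching is unnecessary, but PBS sacrifices brightness, and binding times remain similar with MEA.

**How can she confirm the benefit?** She should image the same cells identically in each buffer, with three washes between, comparing photons per frame, precision and event durations before merging localisations.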